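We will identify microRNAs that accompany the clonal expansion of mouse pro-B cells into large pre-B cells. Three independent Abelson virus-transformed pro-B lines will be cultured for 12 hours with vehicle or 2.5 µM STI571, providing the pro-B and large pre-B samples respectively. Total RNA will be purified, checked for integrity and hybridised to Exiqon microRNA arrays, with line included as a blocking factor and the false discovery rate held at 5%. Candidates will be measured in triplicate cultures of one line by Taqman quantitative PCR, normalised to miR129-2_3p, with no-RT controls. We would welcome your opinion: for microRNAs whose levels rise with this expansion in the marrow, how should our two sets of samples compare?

If this study gave a wrong answer despite intact RNA, agreement between lines and Taqman confirmation, I would look first at the stage assigned to each sample, because none of those checks tests it. In the marrow, large pre-B cells are cycling rapidly under pre-B cell receptor and IL-7 signals. They then leave the cycle, become small pre-B cells and begin light-chain rearrangement. In Abelson lines, v-Abl substitutes for those proliferative signals and holds the cells in a cycling state resembling the large pre-B stage, even when the lines are called pro-B.

STI571 inhibits v-Abl. Within about 12 hours at 2.5 µM, the cells are arresting in G1, losing Myc activity and inducing Rag genes and germline kappa transcription. Your treated samples will therefore resemble small, resting pre-B cells. This is the drug's main effect, so it will dominate the comparison in all three lines, and your contrast will model the exit from expansion.

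A lesser concern is that miR129-2_3p might itself respond to the drug. That could shift the Taqman ratios, and you can check its stability on the arrays, but it cannot alter which transition you have sampled.

For microRNAs that rise with the proliferative expansion, I would expect higher levels in vehicle and lower levels after STI571, the reverse of what your labels predict. The Myc-driven miR-17-92 family is a likely example, although long-lived mature microRNAs may fall only slightly in 12 hours. Those that rise with the drug are more likely to reflect arrest, small pre-B differentiation or stress. Relabel the samples as cycling and arrested pre-B-like cells, and treat those enriched in vehicle only as candidates. To measure the transition you want, compare sorted marrow pro-B and large pre-B cells directly.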